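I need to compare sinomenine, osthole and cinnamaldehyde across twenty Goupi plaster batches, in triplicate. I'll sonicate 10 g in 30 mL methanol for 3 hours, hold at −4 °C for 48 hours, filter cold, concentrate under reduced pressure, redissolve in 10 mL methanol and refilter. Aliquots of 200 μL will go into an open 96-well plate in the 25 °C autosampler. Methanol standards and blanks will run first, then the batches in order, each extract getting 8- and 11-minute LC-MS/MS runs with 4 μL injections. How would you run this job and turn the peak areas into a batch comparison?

Sixty extracts at 19 minutes each need at least 19 hours, so what happens to the last wells while they wait? Methanol in an open 200 μL well at 25 °C will lose much of its volume within hours, and late wells may dry completely. Sinomenine and osthole will become more concentrated, while cinnamaldehyde may also evaporate or oxidise. With standards first and batches in order, that drift would look like batch differences, and the initial calibration couldn't correct it.

Replace the open plate with capped vials, cooled to about 10 °C if the extracts stay clear, or load small capped sets from cold storage. Add internal standards, ideally isotope-labelled, before extraction, which also helps account for cinnamaldehyde lost during concentration. Run three randomised blocks, each containing one replicate of every batch, with calibrations at both ends and a pooled control every ten or so samples.

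Once those controls agree within about 15%, convert analyte-to-internal-standard area ratios to concentrations, multiply by 10 mL, divide by plaster mass, and compare batch means and standard deviations in μg/g.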